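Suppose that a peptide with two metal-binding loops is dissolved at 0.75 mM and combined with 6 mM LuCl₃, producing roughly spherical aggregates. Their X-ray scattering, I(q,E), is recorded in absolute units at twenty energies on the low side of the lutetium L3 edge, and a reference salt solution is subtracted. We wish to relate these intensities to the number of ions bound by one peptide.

Eight ions were supplied for every two loops, so unbound salt may collect within the aggregates, beyond the reach of reference subtraction.

Every lutetium ion, bound or otherwise, adds f′ + if″ to the scattering amplitude. For electron contrast Δρ and metal density m, squaring gives

I = [Δρ² + 2f′Δρm + (f′² + f″²)m²]P.

Here P = rₑ²N⟨V²F²⟩ combines the electron radius, particle concentration, sphere volume and normalized amplitude, averaged over lognormal radii.

A homogeneous sphere imposes m = xn₁, where n₁ counts peptide·Luₓ units per volume. Admitting n₂ separate LuCl₃ units, with water filling the remainder, gives

m = xn₁ + n₂,

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water.

Each solute has Zᵢ electrons, volume fraction φᵢ, density dᵢ and formula mass Mᵢ, with nᵢ = φᵢdᵢN_A/Mᵢ.

Thus the apparent ratio m/n₁ equals x + n₂/n₁, which can reach roughly ten times x. Extract the three energy terms, fit them together with both solutes present, and quote x.

Because both phases share P, their separation depends on plausible density and fraction bounds. Profile chi-squared over x, and rely on washed-pellet composition if the profile is flat.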